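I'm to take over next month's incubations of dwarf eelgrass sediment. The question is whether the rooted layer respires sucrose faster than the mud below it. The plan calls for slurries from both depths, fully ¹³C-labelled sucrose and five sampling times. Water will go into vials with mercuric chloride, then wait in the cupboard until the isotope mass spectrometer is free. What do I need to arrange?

The cupboard is what bothers me. My early samples especially will still contain labelled sucrose, and this sort of water sometimes shows signs of metabolising after a nominally heavy mercury dose. From the vial alone, I couldn't separate cupboard ¹³CO₂ from incubation ¹³CO₂.

I need to know how much sucrose had actually gone at each draw. That means taking 5 ml, with 2 ml frozen on the spot at −20 °C for gas chromatography–mass spectrometry. I mustn't skip zero, since every loss is calculated from it. The other 3 ml gets 50 µl of saturated mercuric chloride in a gas-tight vial under nitrogen, and I'll initial each one once it's dosed and mixed.

With twelve labelled carbons per molecule, inorganic ¹³C above background can't legitimately top twelve times the sucrose lost. A pass won't certify a vial, because biomass and other products take a share. Others have used this check, though without establishing whether it beats poison by itself.

I'll book the sucrose analysis now, and I'll exclude and report anything that overshoots by more than measurement error.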